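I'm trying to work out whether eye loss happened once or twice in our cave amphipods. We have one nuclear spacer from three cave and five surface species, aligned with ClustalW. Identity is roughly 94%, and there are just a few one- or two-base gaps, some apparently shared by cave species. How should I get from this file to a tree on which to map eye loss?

Your count depends chiefly on branching order, so map eye loss onto a maximum-likelihood tree built with gaps coded as unknown, and repeat across bootstrap trees.

Modeling those gaps as events is tempting, but ClustalW sometimes collapses separate columns, creating false histories. Sequences as similar as yours are still vulnerable: the indel model's topological benefit can disappear or slightly reverse, although its benefit for relative branch lengths may remain.

That ranking is close and thinly supported, so run the indel model too. If the number of losses changes, report it as unresolved.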